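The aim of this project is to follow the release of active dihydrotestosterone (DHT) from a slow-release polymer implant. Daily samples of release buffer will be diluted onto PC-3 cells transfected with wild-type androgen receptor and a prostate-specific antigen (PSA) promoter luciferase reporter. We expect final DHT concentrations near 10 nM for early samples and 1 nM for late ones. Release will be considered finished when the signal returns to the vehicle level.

Reporter selection will precede sample analysis. In COS-7 cells with wild-type receptor, PSA reporter output falls from strong at 10 nM DHT to nearly baseline at 1 nM. The same behaviour in PC-3 cells would make an implant appear exhausted while it was still releasing hormone. GRE2-TATA-Luc, a reporter containing two hormone response elements, retains approximately 25-fold induction at 1 nM in COS-7 cells, although only about twofold at 0.1 nM.

Since laboratories obtain different results and our cell line is a different one, we will calibrate both constructs ourselves. Each will receive vehicle and 0.1, 1 and 10 nM DHT in medium containing the same proportion of release buffer as the samples. We will tabulate vehicle signal and fold induction, calculated as treated signal divided by vehicle signal.

Standards will accompany every sample plate, and baseline readings will be reported as below the lowest detectable standard. The PSA reporter will be retained if it clearly distinguishes 1 nM from vehicle. If only GRE2-TATA-Luc does so, we will use it for the entire time course.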